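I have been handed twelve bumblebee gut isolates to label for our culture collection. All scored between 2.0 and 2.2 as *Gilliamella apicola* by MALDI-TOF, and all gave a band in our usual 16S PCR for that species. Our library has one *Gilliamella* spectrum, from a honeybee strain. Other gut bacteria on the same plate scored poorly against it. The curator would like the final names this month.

What else could the instrument have called them? With one entry for the genus, a sister species has nowhere better to land, and it may share enough peaks to clear 2.0. It may share the primer sites too, so the bands add little. The low scores show only that more distant organisms fail. So far I have a genus, and this is how I will get further.

1. I will list the described relatives missing from the library. Meanwhile, every tube gets "*Gilliamella* sp.", with the presumptive species in the notes. I cannot let the host decide, because one bee can carry several lineages.

2. I will sequence nearly all of 16S, keeping the variable first 300 bases, and compare it with type strains. A cutoff of 97% or 98% could merge sisters, so passing it settles nothing.

3. I will align and concatenate *groEL*, *recA* and *gyrB*, then build a bootstrapped maximum-likelihood tree with type strains and several confirmed isolates, checking that these genes resolve the known species. An isolate earns a name by falling inside a cluster. A well-supported branch next door may be another species.

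4. For doubtful isolates, I will obtain genomes and calculate average nucleotide identity against the type strain in both directions. The boundary is 95–96%. Anything matching no type strain stays "sp."

5. I will add spectra from the confirmed strains to our library. Before trusting routine calls, I want to see the nearest relative separate, and I will inspect the dendrogram as well as the scores.

I will skip biochemical strips and G+C content, since neither reliably separates close species.

Evidence for these false matches is thin and differs between laboratories, so I cannot say how likely they are here. Comparing my sequence assignments with the original calls will show whether we are affected.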